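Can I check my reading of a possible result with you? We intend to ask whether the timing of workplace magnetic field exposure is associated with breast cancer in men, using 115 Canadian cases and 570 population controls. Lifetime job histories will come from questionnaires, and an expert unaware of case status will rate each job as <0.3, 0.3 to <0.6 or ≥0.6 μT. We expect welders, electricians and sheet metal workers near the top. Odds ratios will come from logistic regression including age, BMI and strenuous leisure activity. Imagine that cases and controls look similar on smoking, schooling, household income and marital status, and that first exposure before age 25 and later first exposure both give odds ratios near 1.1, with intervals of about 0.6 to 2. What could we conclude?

You could conclude that the study found no evidence of an association between workplace magnetic field exposure and male breast cancer, whether exposure began before 25 or later, and no sign that timing matters. The intervals remain compatible with anything from roughly 40% lower odds to a doubling, so the result argues against a large effect while leaving a modest one open.

Since welders, electricians and sheet metal workers differ socially from many other workers, it is natural to wonder whether leaving socioeconomic status out of the model hides something. To do so, it would need to be related both to exposure and, appreciably, to the disease. The link with occupation is likely, but your cases and controls look alike on schooling and household income, as well as on smoking and marital status. Masking a substantial effect would take a strong social gradient in risk, which should show up as a visible difference between the groups. You also already adjust for BMI and activity, two routes through which social position might act. Adding education or income should barely move the estimates, and their omission doesn't change the interpretation.

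The width of the intervals is what you'd expect from 115 cases, with the exposed men divided between two starting ages. An interval of 0.6 to 2 around 1.1 can't distinguish no effect from, say, a 30% or 50% increase. The comparison between early and late exposure is also imprecise, so matching estimates show no detected difference without establishing that the effects are equal.

I would write it this way: "Occupational magnetic field exposure was not detectably associated with male breast cancer, whether first exposure occurred before age 25 or later (both odds ratios about 1.1, intervals about 0.6 to 2). Modest increases in risk cannot be excluded."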